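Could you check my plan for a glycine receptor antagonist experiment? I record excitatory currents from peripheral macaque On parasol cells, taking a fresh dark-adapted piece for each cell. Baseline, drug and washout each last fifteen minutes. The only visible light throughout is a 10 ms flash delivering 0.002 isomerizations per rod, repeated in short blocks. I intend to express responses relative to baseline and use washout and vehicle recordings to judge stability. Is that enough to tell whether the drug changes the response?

Yes, your dark baseline is the appropriate comparison. Repeated dark measurements become misleading when adapting backgrounds are presented between them, because exposure appears to loosen the circuit's suppression of weak responses. Those experiments need a dim reference background to follow drift. Your pieces never see a background, so that concern does not apply, and adding one would disturb the state you want to study.

Proceed as planned. Wait for a steady baseline, and keep flash strength and timing identical in all three periods. Subtract the preflash current on each trial, integrate over a fixed window, and divide each block's mean by the baseline mean. Monitor series resistance, holding current and bath temperature as you go.

Run vehicle recordings on the same schedule to estimate ordinary rundown, then compare the drug and vehicle ratios across cells. Recovery during washout strengthens the case for a drug effect, although incomplete recovery may simply reflect slow clearance. Report the flash strength with your result, since dark responses need not scale proportionally to other flashes.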